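A stem cell clone that loses one doubling a day has an eighth of its expected share by day three. This is why pooled screens can overlook potent differentiation factors: they act within a day, but their cells are then outgrown. What happens between trigger and harvest can bury the original response.

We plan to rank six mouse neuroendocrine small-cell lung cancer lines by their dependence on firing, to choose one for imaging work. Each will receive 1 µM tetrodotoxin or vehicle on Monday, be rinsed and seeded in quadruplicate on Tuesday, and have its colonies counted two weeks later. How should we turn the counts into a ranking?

Any score would rest on a single reading taken long after a short trigger.

| Part | Stem cell screen | Cancer lines |
|---|---|---|
| Early effect | Differentiation begins | Firing stops |
| Intervening change | Responders are outgrown | Released cells probably become hyperactive |
| Misreading | Potent factors look weak | Dependent lines look independent |

In this cancer, washout can push colony numbers above controls, probably because cells compensate while silenced. A strongly dependent line could therefore rank last. The screen is repaired by harvesting on day one, but there would be no colonies to count that soon.

Instead, maintain 1 µM tetrodotoxin throughout colony growth and verify silencing in each line. Rank by colonies under continuous block divided by colonies in vehicle, with the lowest ratio indicating the greatest dependence. Include a non-excitable line, which should give a ratio near one. Check any washout wells for rebound by measuring the activity marker phospho-CREB before, during and after block, and keep them out of the ranking, since they may measure stimulation.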